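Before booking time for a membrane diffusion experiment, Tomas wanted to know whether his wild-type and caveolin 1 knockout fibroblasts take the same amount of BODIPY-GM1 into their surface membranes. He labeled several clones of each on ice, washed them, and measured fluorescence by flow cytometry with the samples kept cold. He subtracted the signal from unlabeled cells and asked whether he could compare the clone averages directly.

He can. Brief labeling misleads when the question is intracellular sorting, because the defect in cells without caveolae emerges after sustained excess, such as 5 µM probe for 3 hours at 37 °C and a 1-hour chase. Tomas is measuring surface incorporation in cells that stay cold, where endocytosis is essentially stopped. Prolonged warm loading would only mix internal lipid into his signal. He should compare the corrected averages as planned, with clones as replicates. Results with these knockouts vary among labs, so he should check for equal labeling in each batch.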